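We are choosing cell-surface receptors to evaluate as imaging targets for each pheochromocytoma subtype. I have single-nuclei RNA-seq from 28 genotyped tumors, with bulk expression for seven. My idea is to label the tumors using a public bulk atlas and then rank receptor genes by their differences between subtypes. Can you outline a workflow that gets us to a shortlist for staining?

Your shortlist depends on the subtype labels, so derive them from neoplastic nuclei only, even though the atlas used intact tissue. Recovered nuclei are not a faithful sample of bulk RNA. If you pool them all, a macrophage-rich tumor may join immune-rich atlas samples, and its receptors will be credited to the wrong subtype.

1. Distinguish neoplastic nuclei by marker expression and inferred copy number, removing all normal populations, including sustentacular cells. Total their raw counts by tumor.
2. Quantile-normalize to the atlas's log scale and subtract platform offsets estimated with genotype taken into account.
3. Using the atlas's variable genes and centering, project into its fixed embedding and adopt the neighboring labels.
4. Repeat with all nuclei as a diagnostic. If a label changes, favor the neoplastic version and inspect the normal populations.
5. Verify that preference against your seven bulk profiles, since reports from other laboratories are mixed.
6. Rank receptors between subtypes using the neoplastic counts, with tumors as replicates. Omit tumors whose labels are unstable when nuclei are resampled.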